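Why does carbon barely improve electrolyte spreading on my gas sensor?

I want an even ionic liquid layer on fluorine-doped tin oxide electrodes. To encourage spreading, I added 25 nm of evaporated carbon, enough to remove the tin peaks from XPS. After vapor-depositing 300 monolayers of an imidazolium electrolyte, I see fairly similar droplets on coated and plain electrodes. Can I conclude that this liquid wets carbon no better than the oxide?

**Best answer:** Not yet, because you might be looking at oxide in both cases. Ionic liquids can shift or detach evaporated carbon, and those missing tin peaks only describe the dry electrode. On indium tin oxide, a 20 nm layer can give way by around 200 monolayers, or half that with some liquid choices. The evidence is mostly qualitative and may not transfer to your electrodes, so test them directly.

Zoom in between the drops with SEM at 20,000–100,000×. Does the texture match plain oxide more closely than undosed carbon? Has the carbon drawn back anywhere? Follow up with AFM, looking for ledges about 25 nm high. Returning tin peaks would support damage too, although electrolyte can mask them.

Then step through 25, 50, 100, 150, and 200 monolayers on separate coated and plain electrodes. Judge spreading at a shared dose that leaves the carbon intact, staying clear of its borders. Even there, drops may sit on a thin wetting layer and need not mean weak attraction. If your 300-monolayer coating has broken up, it cannot tell you how well carbon wets.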